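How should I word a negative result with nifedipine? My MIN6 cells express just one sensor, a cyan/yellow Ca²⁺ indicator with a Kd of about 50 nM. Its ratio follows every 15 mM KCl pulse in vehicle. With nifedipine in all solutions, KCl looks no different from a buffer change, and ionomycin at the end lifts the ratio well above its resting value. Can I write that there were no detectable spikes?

Yes, that wording fits. A flat trace is suspect when it comes from a lower-affinity indicator, such as an early RCaMP, which can miss small spikes that survive a drug. With a Kd near 50 nM, your sensor is already suited to small rises. The ionomycin response also shows that it was not saturated at rest, so you need no additional indicator. Plot the background-subtracted, baseline-normalized ratios for vehicle, nifedipine and buffer changes, name the sensor, and report no detectable KCl-evoked spikes under nifedipine.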